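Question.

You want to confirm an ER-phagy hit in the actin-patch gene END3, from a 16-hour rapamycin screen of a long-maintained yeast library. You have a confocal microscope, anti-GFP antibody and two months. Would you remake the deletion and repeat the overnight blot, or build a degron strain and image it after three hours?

Model answer. The overnight schedule rests on a disadvantaged strain that has been grown for years. Such growth enriches cells that escape their disadvantage. Similarly, with yeast CRISPR plasmids carrying a duplicated promoter, large colonies tend to be unedited, probably having shed the burdensome machinery.

Here the escape is probably a suppressor mutation, which makes losing End3 look gentler than it is. Fresh end3Δ cells die extensively in overnight rapamycin, so the remake would yield an uninterpretable blot.

Choose the degron. Tag both End3 and its partner Pan1, give 250 µM auxin for 90 minutes, and verify depletion. Add 200 ng/mL rapamycin and score the percentage of Atg11 puncta colocalizing with Atg40 at zero and three hours. Expect controls to rise about threefold, and a defect to blunt that rise.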